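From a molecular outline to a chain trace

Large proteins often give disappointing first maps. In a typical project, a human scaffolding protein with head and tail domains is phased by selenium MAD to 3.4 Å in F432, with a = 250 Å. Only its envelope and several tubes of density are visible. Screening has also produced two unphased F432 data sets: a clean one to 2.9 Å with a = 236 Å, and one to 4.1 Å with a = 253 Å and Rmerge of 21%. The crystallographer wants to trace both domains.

Use the similar crystal to improve the phases, and save the contracted one for molecular replacement. Averaging between crystals assumes that the masked density is the same in each. A cell edge shortened by nearly 6% warns that the head and tail may have rearranged. One operator would then superimpose unlike features and degrade the map, however accurate the amplitudes.

The procedure is as follows.

1. Order the candidates by how closely their cells match the phased one. Take the 253 Å crystal first, since a change of 1–2% can be enough, whereas true isomorphism offers little.

2. Examine its I/σ and calculate Rpim ≈ Rmerge/√(multiplicity − 1). Rmerge climbs with multiplicity and can make sound data look bad.

3. Build trial helices into the density-modified MAD map and generate a mask from them.

4. Confirm that the indexing agrees, then average in DMMULTI. The second crystal needs no phases, only amplitudes and sigmas. Keep the molecule's starting orientation and position relative to the symmetry axes unchanged, and allow this operator to refine.

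5. Fit whatever new secondary structure emerges, identify the folds and dock homologues loosely. A weak domain and absent side chains are normal at this stage.

6. Carve out the head and tail densities and locate each independently in the 2.9 Å data. These search models carry none of the mistakes of hand-placed coordinates. A piece that searches poorly may contain a hinge.

7. Test doubtful placements by geometry. A first-ranked hit at about Z = 6 may be right if head and tail meet. Derive phases from the pair, proceed to full building only if both are interpretable, and monitor Rfree.

Experience behind this ordering is narrow, so compare maps before and after averaging. Large cell differences are still useful for rigid molecules, or once dependable masks and operators exist for individual domains.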